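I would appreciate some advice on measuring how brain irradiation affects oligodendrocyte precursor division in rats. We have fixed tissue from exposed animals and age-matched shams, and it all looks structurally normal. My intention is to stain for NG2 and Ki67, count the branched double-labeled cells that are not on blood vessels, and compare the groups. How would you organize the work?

Add Iba1 to the same stain in both groups. Even in normal-looking brain, dividing microglia can be branched and NG2+. They increase around eightfold a week after 10 Gy in young adult rats, so your proposed count would tend to overstate the precursor response. In confocal stacks with roughly 0.5 µm steps, check which markers surround each Ki67+ nucleus. Call every Iba1+ cell a microglial cell or macrophage, and accept only nonvascular NG2+/Iba1− cells as presumptive precursors. Report both densities, and measure the overlap in each group, since its size is uncertain.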